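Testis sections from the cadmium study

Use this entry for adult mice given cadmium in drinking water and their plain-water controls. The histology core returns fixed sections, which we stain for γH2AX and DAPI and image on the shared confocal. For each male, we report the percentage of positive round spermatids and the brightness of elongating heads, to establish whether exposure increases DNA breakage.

1. Include peanut agglutinin (about 5 µg/mL) to locate acrosomes, which anti-γH2AX may also bind. No-primary and sex-body controls would miss this.
2. Check control testis for overlap at every stage, plane by plane. The cross-reaction is unverified, and labs' round-spermatid findings are mixed.
3. Where signals coincide, remove the acrosome plus a measured blur margin from the DAPI region, since it could inflate scores. Leave other stages unmasked to preserve real signal.
4. Compare elongating heads at identical steps, because they naturally carry γH2AX around steps 9–12.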